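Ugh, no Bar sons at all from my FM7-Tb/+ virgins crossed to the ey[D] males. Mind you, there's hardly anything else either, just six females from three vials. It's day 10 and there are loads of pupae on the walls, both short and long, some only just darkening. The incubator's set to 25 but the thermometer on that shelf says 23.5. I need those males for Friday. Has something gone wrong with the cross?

The cross sounds fine, and you're just early. At 23.5°C, egg to adult takes about 11 to 12 days rather than 10, and females tend to emerge first, so six females is a normal start. The short pupae show that FM7-Tb has been passed on, and up to about half of those should be your males. Expect the first in a day or two, with more over the following days, as FM7 males often lag behind their siblings.

To give yourself the best chance for Friday:

- Move the vials to a spot that really measures 25°C. If time is very tight, 27 to 28°C gains a few more hours, but avoid going hotter because heat can reduce male fertility.
- Look at the darkest short pupae under the scope. Sex combs show through the case as dark marks on the forelegs, so you can estimate how many males are coming. Pupae with black wings usually emerge within a day.
- Collect morning and evening, keeping the males on fresh food. If they're for a cross, they'll mate more reliably at two or three days old.
- Take care with scoring, because ey[D] also reduces the eye and can be confused with Bar. Most FM7 versions give males a yellow body and white or apricot eyes, so compare with your stock. Moving short pupae to their own vial with a damp brush makes it easier still, as the males emerging there will carry the balancer.

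If Friday is only a day or two away, start with whatever males you have. Two or three with five or so virgins will get a vial going, and you can hold spare virgins at 18°C for a second round.

I'd only worry if the short pupae have mostly emptied by day 14 and given dozens of females but no males. That would suggest poor survival of the balancer males, and I'd repeat with more vials, less crowded. If your version is FM7-A, take the new virgins straight from the balancer stock. Its X tip sits on an unmarked fourth chromosome that outcrossed mothers can lack, and balancer sons die without it.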